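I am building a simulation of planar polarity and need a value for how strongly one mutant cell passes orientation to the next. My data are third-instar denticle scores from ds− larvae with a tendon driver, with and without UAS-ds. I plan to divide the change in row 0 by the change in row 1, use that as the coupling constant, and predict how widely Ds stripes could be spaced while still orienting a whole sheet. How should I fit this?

Fix the numerator before fitting anything. Your ratio treats the whole change in row 0 as transmitted polarity, yet rows that far out can shift even in animals unable to form Ds–Ft bridges. You could build in a relay that does not exist and predict stripes too far apart.

Collect ft− larvae with the same driver and UAS-ds, and ft− larvae with driver alone. They need that separate reference because their starting pattern differs from ds−. For each row, define:

S = (change caused by the transgene in ds−) − (change caused by it in ft−).

Provided row 1 has a clear specific turn toward the tendon, use S(row 0)/S(row 1), and bootstrap whole larvae within all four genotypes. Verify that row 1 does not clearly repolarise in ft−, and that row 0 tracks row 1 in your experimental animals.

If the interval includes zero, make contact-only signalling your default model and run the upper limit as a sensitivity check. Evidence is too thin to exclude weak relay, and S assumes similar nonspecific shifts in both mutants.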